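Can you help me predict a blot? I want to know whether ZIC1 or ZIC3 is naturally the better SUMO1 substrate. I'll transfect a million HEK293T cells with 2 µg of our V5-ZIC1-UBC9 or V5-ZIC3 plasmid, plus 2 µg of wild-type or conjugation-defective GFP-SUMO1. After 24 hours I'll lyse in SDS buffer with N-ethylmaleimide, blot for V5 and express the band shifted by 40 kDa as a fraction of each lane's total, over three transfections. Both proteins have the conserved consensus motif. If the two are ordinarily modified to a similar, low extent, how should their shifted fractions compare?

UBC9 is the conjugating enzyme that transfers SUMO onto a lysine in the consensus motif. Ordinarily it meets a substrate only briefly, which is one reason so little of most proteins is modified at any moment. Fusing UBC9 to a substrate holds the enzyme beside its target at a very high local concentration, driving modification and largely bypassing the need for an E3 ligase.

As you have described the plasmids, ZIC1 carries that fusion and ZIC3 does not. I would therefore expect a clearly larger shifted fraction for ZIC1-UBC9, plausibly several-fold, even if the two natural proteins are equally poor substrates. ZIC3 should show a faint shifted band. The ZIC1 fusion will also run about 18 kDa above unfused ZIC1, and some of its shifted signal could come from SUMO attached to UBC9 itself.

The shifted bands should largely disappear with conjugation-defective GFP-SUMO1, but that only confirms that they are conjugates. Neither normalising within each lane nor repeating the transfection removes the advantage given to ZIC1, so this blot cannot rank the natural substrates.

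Compare V5-ZIC1 with V5-ZIC3, both unfused and expressed at similar levels, and include a consensus lysine-to-arginine mutant of each. If the bands are too faint, add the same amount of free UBC9 to both or enrich by denaturing immunoprecipitation. With matched constructs, your assumption predicts similar, small shifted fractions.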